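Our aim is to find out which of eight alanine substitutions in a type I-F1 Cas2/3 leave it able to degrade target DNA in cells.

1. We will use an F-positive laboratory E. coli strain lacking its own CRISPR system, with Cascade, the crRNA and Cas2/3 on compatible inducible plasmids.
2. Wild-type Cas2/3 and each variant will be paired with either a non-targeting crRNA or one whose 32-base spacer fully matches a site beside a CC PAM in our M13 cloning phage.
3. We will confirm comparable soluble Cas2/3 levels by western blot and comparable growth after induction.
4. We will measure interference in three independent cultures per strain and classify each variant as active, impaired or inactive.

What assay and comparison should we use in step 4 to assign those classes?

The natural readout is efficiency of plaquing, comparing targeting and non-targeting strains. M13 enters as single-stranded DNA, but it must form a double-stranded replicative intermediate, so Cascade will have a suitable target. The full spacer match and CC PAM should support recognition, and the F-positive host permits entry. The western blots and growth checks cover poor expression and toxicity.

What concerns me is whether losing plaques would mean that DNA was degraded. M13 does not lyse its host, and its plaques are only turbid zones of slowed growth, so a partial fall in phage output can make them disappear. Its small genome is also packed with essential genes and replication signals. Cascade binds a perfect target tightly without Cas2/3, and could obstruct transcription or rolling-circle replication just by sitting there. How much depends on the site and strand, which the outline does not give. A dead variant could then look protective, and the non-targeting control would not expose this because it removes binding and degradation together.

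Switching to plasmid transformation would not automatically settle that, since binding can also silence a marker or hinder an origin. What I need is a reference that keeps binding and lacks cutting.

I would use quantitative plaque titration on induced lawns, dividing each targeting titer by its matched non-targeting titer, and add a known HD nuclease-dead Cas2/3 with both crRNAs as the inactive baseline. Compare the log ratios across the three cultures, using margins fixed beforehand. Call variants active if they fall close to wild type, inactive if they fall close to the dead control, and impaired if they are clearly between the two.

Run those two references before the variants. If the dead control already suppresses plaques substantially, move the target to a dispensable region, such as the cloning insert, away from the origin. With a wide gap between the references, I am fairly confident that the classes will reflect degradation in cells, although mild defects may still score as active.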